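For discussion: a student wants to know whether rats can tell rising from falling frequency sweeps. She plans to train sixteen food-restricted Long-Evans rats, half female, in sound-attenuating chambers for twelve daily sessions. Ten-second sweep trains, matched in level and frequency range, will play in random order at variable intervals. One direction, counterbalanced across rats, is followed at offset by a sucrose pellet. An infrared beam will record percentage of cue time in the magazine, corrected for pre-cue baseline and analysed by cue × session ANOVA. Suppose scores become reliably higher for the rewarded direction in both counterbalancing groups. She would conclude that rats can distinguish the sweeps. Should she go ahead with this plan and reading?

Suppose we see more magazine time during the rewarded sweep in both groups. Could that happen if the rats couldn't tell the sounds apart? The most direct route would be detecting the reward itself, but the pellet and dispenser click come at offset, after the scoring window. Lingering from a previous pellet shouldn't favour either cue, because order is random, and variable intervals prevent the rats from timing the next reward. Sound-attenuating chambers make cues from a neighbour's feeder unlikely too.

Next, one direction might be more arousing, or might suppress movement. That would favour the same physical sound in both groups, whereas our supposed result follows the reward assignment. General learning that sound predicts food would raise both scores together. Baseline subtraction shouldn't manufacture a difference either, since the rats cannot know which cue is coming.

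The more interesting question is what they listen to. Rising and falling sweeps over the same range begin and end on different pitches, so a rat might use the starting pitch instead of following the frequency change. Counterbalancing wouldn't reveal that. It would matter if she claimed that rats form a general category of sweep direction, which would require testing across frequency ranges. But her conclusion is that they can distinguish these sweeps, and a rat using their starting pitch is still doing so. Likewise, an uneven speaker response could give the two sounds reversed loudness contours, but the rat's own uneven hearing sensitivity does that with any sweep. These bear on how the discrimination is made, which she isn't claiming to explain.

I'm fairly confident that the risk of a misleading positive result is low. She should go ahead as planned, and reliably higher scores for the rewarded direction in both groups would support her conclusion that rats can distinguish the sweeps.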